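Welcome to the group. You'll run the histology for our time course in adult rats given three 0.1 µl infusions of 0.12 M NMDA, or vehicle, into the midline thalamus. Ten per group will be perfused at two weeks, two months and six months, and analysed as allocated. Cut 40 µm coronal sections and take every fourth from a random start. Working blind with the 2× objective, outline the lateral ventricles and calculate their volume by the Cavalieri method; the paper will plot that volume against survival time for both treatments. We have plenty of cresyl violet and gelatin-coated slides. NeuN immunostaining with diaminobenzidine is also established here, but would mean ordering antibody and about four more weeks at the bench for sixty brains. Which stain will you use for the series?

Let's start from what we have to see, which is the boundary between tissue and an empty ventricle at 2×. Cresyl violet shows that well, including the ependymal lining and choroid plexus. NeuN identifies neurons, so it would earn its cost if we were counting survivors or drawing the edge of neuronal loss, but it leaves ependyma and white matter essentially unstained.

Could the lesion still make cresyl violet misleading? NMDA provokes gliosis, and because the dye stains glia too, a region stripped of neurons can look well populated, though findings vary between labs on whether this leads to undersized lesion outlines. Older thalamic lesions can also shrink or mineralise. Those changes complicate lesion mapping, but they lie in the midline thalamus, away from most of the walls we are tracing, and any resulting ventricular enlargement is what we want to measure. We might also want NeuN if animals were to be excluded for incomplete lesions, but ours are analysed as allocated, so that judgment cannot change the plot.

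Then we should consider what processing does to the shape of a cavity. Alcohols and clearing agents shrink tissue, but sections dried onto gelatin are anchored and lose mostly thickness. Our Cavalieri calculation uses the cutting interval, four times 40 µm or 160 µm, so that loss does not enter it. Gelatin may pick up a little dye, but a faint, featureless background will not resemble tissue. Immunostaining offers no advantage here, and if done free-floating it adds handling that could tear the thin walls of enlarged ventricles. Finally, ventricles can change with age and with the surgery itself, but we have vehicle animals at every survival time, and neither stain would alter that comparison.

We'll use cresyl violet on the gelatin-coated slides for the whole series. I'm confident that the antibody and four extra weeks would not improve these volumes.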